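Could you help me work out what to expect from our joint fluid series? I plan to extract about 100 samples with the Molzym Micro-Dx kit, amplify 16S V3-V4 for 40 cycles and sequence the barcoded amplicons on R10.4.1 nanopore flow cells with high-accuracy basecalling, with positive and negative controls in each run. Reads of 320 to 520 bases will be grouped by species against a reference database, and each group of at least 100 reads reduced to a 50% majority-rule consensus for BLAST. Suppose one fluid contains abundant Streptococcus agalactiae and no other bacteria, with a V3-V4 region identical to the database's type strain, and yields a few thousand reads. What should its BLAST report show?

You should see Streptococcus agalactiae as the top hit, at or very near 100% identity across essentially the whole consensus, with an E-value of effectively zero. The alignment should span roughly 430 bases with primers trimmed, or about 465 with them retained.

You might wonder whether nanopore errors would lower that identity. Individual high-accuracy R10.4.1 reads have roughly 1 to 3% errors, but a wrong base enters your consensus only if about half the reads share it. With a few thousand reads, scattered basecalling and PCR errors are comfortably outvoted. Systematic errors mainly involve long homopolymers, which are of little concern in this short region, and amplification removes the base modifications that can confuse the basecaller. Even one residual error would leave about 99.8% identity, with other streptococci matching less well.

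The amplicon fits your length window and the read count far exceeds your threshold, so with the controls behaving as expected, you can report this fluid as positive for S. agalactiae.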